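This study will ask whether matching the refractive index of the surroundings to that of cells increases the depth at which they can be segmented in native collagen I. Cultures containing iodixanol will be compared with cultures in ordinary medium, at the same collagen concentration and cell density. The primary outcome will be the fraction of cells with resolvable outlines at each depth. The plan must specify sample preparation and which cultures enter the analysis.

All gels should be set before any iodixanol is added. Matching requires about 22% w/v, and 3% is enough to keep neutralized collagen liquid through thirty minutes at 37°C. This is known for cell-free bovine collagen, and we will assume our preparation is vulnerable. Premixing would risk comparing a suspension with a gel.

Both groups will therefore be cast 1 mm thick without iodixanol and warmed until set. The matched group will receive isotonic iodixanol medium at a measured index of 1.37–1.375, with two or three exchanges and an estimated hour of equilibration, and will be imaged in that medium. Controls will receive equivalent exchanges of ordinary medium.

Since soaking could affect established fibrils, a soaked spare must first hold on tilting as well as a control for the full imaging duration. Viability and spreading will be checked next. Covalent crosslinking permits setting with iodixanol present, but its mostly gelatin product would not answer a question about native collagen.

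Acquisition will begin once the spare passes, and only cultures confirmed as set before their overlay will enter the depth comparison.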